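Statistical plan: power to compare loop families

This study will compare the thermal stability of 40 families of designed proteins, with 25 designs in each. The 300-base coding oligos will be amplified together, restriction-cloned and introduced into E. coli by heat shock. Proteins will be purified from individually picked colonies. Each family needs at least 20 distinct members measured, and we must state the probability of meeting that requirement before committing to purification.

Power depends on the designs recovered, so we will estimate family sizes from the plated transformants. Cloning skews even balanced pools, and amplicon-based coverage can be too high by roughly ten percentage points to nearly half the pool. We will sequence plasmids from a scrape greatly exceeding our planned picks, reserving sister plates. Simulated picks from those frequencies, with unseen designs absent and faulty or mixed clones discounted, will approximate each family's chance of reaching 20. Because further picking seldom restores severely depleted members, we will commit to purification only when this colony forecast supports the required sizes.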